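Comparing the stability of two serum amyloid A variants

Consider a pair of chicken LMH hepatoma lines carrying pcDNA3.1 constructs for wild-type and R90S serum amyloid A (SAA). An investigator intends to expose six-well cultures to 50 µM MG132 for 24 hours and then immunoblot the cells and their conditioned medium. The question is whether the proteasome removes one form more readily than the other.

Although an inhibitor of degradation should make a substrate accumulate, this treatment depletes SAA. Both transcripts decline despite the CMV promoter. Mutant protein falls severalfold in lysate and more than tenfold in medium, while wild-type protein becomes too faint to quantify reliably. Reduced mRNA accounts for at least part of the loss, though the reason for that reduction remains unsettled.

Each blotted condition, including vehicle, therefore needs its own SAA mRNA measurement. Harvest a parallel well, digest the RNA with DNase and perform RT-qPCR. Count viable cells and examine raw reference Ct values at equal RNA input, because normalisation can conceal a general decline.

The first adjustment to try is 1–10 µM for 2–8 hours, using lysate because secreted SAA may be undetectable so early. A usable window is not assured. It requires polyubiquitin accumulation together with preserved viability and SAA mRNA.

When the transcript falls, a weak band neither demonstrates nor excludes proteasomal degradation. The variants should then be compared by measuring their turnover in a short chase.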